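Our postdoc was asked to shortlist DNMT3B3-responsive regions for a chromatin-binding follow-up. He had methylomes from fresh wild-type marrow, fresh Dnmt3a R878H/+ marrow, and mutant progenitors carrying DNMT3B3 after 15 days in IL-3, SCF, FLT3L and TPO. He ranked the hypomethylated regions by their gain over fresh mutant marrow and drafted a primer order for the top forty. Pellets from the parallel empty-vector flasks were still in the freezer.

The review advised holding the order and sequencing those pellets. His ranking combines what DNMT3B3 did with what 15 days of culture did. Heterozygous R878H progenitors have enough residual DNMT3A to recover part of their missing methylation unaided, probably because they keep expressing it strongly in cytokines. Some of his top regions might have risen just as far without the construct, and the binding work would then chase the wrong targets.

He should keep the regions defined from fresh marrow and score them in both cultured arms. For each, he should calculate treated − C, where C is the empty-vector value, and retain those with a consistent gain across replicates. He can then report (treated − C)/(W − C), with W the fresh wild-type value. Regions where C already approaches W should be set aside, since the ratio becomes unstable.

Subtracting a standard allowance would not do, because this background rise has been characterized only sparsely. His own controls will show how large it is at each region, and the primer list should follow from them.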